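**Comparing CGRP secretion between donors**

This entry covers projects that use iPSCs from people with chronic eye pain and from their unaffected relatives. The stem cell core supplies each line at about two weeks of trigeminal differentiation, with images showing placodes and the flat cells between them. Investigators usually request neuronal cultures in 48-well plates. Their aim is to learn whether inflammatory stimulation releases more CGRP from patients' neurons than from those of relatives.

1. **Carry every cell type forward.** The flat cells probably provide a cue that preserves CGRP expression. Selecting placodes may seem a good way to standardize donors, but it diverts neurons to a non-peptidergic fate and could hide a real difference. Do not sort or add antimitotics without testing the consequences.
2. **Prepare Matrigel-coated wells.** This surface, combined with forskolin, limits apoptosis after transfer.
3. **Harvest the full dish with Accutase near day 15.** Disperse it gently into single cells, using the microscope to decide when to stop. Unpassaged dishes keep the desired fate but become overgrown.
4. **Take the cells up in maturation medium.** Include N2, B27 lacking vitamin A, BDNF (20 ng/mL), ascorbic acid (0.2 mM) and forskolin (2 µM) to support the developing neurons.
5. **Plate 200,000 cells/cm², counting all cells.** A 0.95 cm² well takes 190,000. Test somewhat higher and lower numbers for crowding and release, since scaling by area is only an estimate.
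6. **Assess identity no earlier than differentiation day 55.** Young cells of either fate show CGRP and TRPV1. At maturity, roughly nine in ten cells bearing a neuronal marker should contain CGRP, and around half the neurons should react to 10 µM capsaicin. Flag cultures that retain RUNX1 and RET but lack CGRP as non-peptidergic.
7. **Calculate fold release for each line.** Divide CGRP measured by ELISA after 24 hours of inflammatory soup by that in vehicle wells. Keep forskolin constant, as it promotes secretion.
8. **Run both controls.** A four-hour exposure to 80 mM KCl checks for releasable peptide. Sumatriptan at 10 µM, from one hour before stimulation until collection, checks that release can be inhibited.

This procedure rests on limited work with healthy lines. Verify it across independent differentiations of each donor before attributing a difference to disease. It is not established for neural crest-derived dorsal root ganglion neurons.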